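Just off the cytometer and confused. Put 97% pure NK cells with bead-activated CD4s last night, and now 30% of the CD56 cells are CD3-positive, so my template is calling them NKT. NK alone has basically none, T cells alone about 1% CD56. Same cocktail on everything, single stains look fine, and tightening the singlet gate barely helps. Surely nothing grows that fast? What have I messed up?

Probably nothing, and you're right that NKT cells can't grow that fast. My bet is that your NK cells have picked up CD3 from the T cells. In order of likelihood, I'd consider these:

1. Membrane transfer, or trogocytosis, gives NK-sized cells with normal CD56 and dimmer CD3 than real T cells. If your plots show that, widen the NK gate to include them, even if they're also CD4-dim, and drop the NKT label. They're probably the NK cells that contacted T cells, so excluding them could understate activation. Compare your readouts with and without them to check.
2. Tight conjugates can survive a singlet gate, but carry full-strength CD3 and CD4 with higher scatter. Pipette well in cold buffer with 2 to 5 mM EDTA before staining.
3. Coculture could induce CD56 on some T cells, though your 1% control makes that unlikely. These would be true singlets with T cell levels of CD3 and CD4.

Next time, label the NK cells with CellTrace Violet and the CD4s with another cytoplasmic dye before mixing, and remove the beads magnetically before staining. Identify NK cells by their dye in every condition. Among the CD3/CD56 double positives, NK dye alone means transfer, both dyes mean conjugates, and T cell dye alone means T cells that have gained CD56. Include a sample mixed just before staining as your baseline, and use imaging if it's still ambiguous.

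Today's data are probably usable once regated.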